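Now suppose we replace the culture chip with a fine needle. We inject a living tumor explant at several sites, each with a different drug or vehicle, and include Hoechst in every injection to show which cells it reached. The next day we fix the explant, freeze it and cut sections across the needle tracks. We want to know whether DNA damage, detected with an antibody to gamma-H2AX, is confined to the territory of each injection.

Most people would immunostain and photograph both colors together, but wetting the sections can spread Hoechst to all nuclei, enlarging or erasing each territory despite fixation. So photograph the dye and tissue outline first on dry sections, without buffer, mountant or coverslip. Then stain, align the images by edges and needle holes, and transfer the territories from the dry picture. Never use the damage signal to align them. The evidence for this spreading is qualitative and comes from tumor slices, so test a spare explant section before and after wetting.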